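Can more ultraviolet light reveal fewer mutants? In some environmental Pseudomonas bacteria, a customary heavy dose produces little detectable mutation, while a much lighter one produces plenty. The heavy dose probably kills the cells that would have been counted, so a mutable strain appears unresponsive.

The general point is that a test run beyond its optimum can conceal the ability it was meant to reveal.

**Exercise**

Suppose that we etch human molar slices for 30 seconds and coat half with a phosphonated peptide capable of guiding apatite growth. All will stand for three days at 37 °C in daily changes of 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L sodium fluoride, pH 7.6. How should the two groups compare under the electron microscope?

**Solution**

The plan tests an ability under one powerful stimulus, with nothing milder beside it. Such a stimulus can also set off a second process that obscures the response. Here the strongly supersaturated bath is the heavy dose, and templating is the hidden ability. The obscuring process is probably spontaneous precipitation, which drops mineral on any surface. Expect disordered deposits in both groups, inviting the false verdict that the peptide does nothing.

Concentrated buffer can defeat a capable template, and neither trace fluoride nor the aligned enamel underneath ensures order. Before judging a coating, run coated and uncoated slices in a slower-depositing medium such as artificial saliva, changed daily. Allow about six days, a duration known from enamel work that the bacterial analogy cannot supply. An effective coating should then show compact rods continuous with the enamel in cross-section, while bare slices gain little organised mineral.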